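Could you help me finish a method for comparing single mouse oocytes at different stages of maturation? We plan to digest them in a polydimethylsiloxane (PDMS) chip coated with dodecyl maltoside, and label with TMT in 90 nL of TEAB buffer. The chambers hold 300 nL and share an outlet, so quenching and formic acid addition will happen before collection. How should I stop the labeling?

With so little material most people would worry about peptides sticking to the walls, but your coating already addresses that.

I would look instead at where the last two reactions take place. Standard recipes quietly assume a vessel that tolerates the mixture and gives gas somewhere to go. Change the material and remove the headspace, and neither is assured.

Your vessel is a closed PDMS chamber, and each one holds an entire oocyte. A bubble that displaced its contents or blocked the exit could cost you that cell, or make it look poor in protein.

The particular combination to avoid is the customary hydroxylamine quench followed by formic acid, which can leave PDMS channels bubbly and dark. The evidence comes from one platform, and the chemistry is unsettled. Use Tris, whose amine consumes spare TMT and which avoids the trouble without any change to your TEAB. After an hour of labeling, add 30 nL of 200 mM Tris, pH 8, and shake for another hour. Then add 120 nL of 10% formic acid, giving 5% in a final 240 nL.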